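A hasty reader calls a bacterial DNA fragment inactive when it drives no more reporter expression than a construct with no insert. But the empty construct can, for unknown reasons, read above the fragment's true background, which disabling its promoters reveals. Any baseline shifted in the direction of an effect subtracts some of that effect away.

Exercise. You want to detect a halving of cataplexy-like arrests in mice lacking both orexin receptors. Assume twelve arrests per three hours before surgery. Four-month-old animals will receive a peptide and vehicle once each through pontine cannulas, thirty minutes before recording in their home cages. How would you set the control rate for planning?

Solution. The vehicle session, like the empty construct, cannot be assumed neutral. If delivery lowers arrests, the peptide's action will be obscured as the promoter's is. The remedy differs, though. Vehicle is already the properly matched control, so you must keep it and secure enough events.

Pontine cannulation followed by vehicle cuts arrests by about 95%, unlike intraperitoneal saline, which leaves them near baseline. Stress is the probable reason, and the estimate is provisional. Set the rate at 0.6, and also check 0.24 and 1.2. Detecting a halving with 80% power then takes about 82 mice, or roughly 200 and 40 at those extremes. Only large increases are cheap to detect. Before testing suppression, pilot untested aids such as longer recovery or palatable food, and replace your assumption with the measured vehicle count.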